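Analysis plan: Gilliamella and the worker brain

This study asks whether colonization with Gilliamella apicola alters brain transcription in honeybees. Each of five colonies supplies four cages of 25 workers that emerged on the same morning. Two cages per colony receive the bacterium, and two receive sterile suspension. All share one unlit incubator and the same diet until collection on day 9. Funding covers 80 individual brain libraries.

The natural choice would be to sequence four bees per cage and compare treatments directly. However, some caged workers turn forager-like by day 8, in shares that vary widely between cages. Their brains can differ from those of nurse-like sisters at around tenfold more genes than microbiota affects, so chance imbalance could masquerade as a Gilliamella response.

We will therefore classify twelve random bees per cage before allocating libraries. Cuticular hydrocarbons from unwashed, gutted abdomens will be extracted in hexane, measured by gas chromatography–mass spectrometry and expressed as proportions of total hydrocarbon area. Ward clusters built on Euclidean distances will be labeled using nurses and pollen foragers from the source hives. Lighter bodies and guts and lower blind hypopharyngeal gland scores will corroborate forager-like labels.

A binomial mixed model will test whether colonization shifts state. If so, selection will be random, with adjusted and unadjusted results reported. If not, both arms will receive equal state proportions. We will fit expression ~ treatment + state + batch, nesting random cage effects within colony throughout.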